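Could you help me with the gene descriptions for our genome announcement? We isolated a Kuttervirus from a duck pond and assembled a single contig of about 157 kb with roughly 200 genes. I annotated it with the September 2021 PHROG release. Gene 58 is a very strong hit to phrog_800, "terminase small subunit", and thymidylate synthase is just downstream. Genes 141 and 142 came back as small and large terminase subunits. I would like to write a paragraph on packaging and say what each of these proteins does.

Leave gene 58 out of the packaging paragraph for now, because it probably encodes a deoxynucleoside kinase. Its strong hit places it in phrog_800 but cannot show that the family has the right name. In Kuttervirus, this family's structural matches and neighbors point to making DNA precursors. Here is how to settle it for your isolate.

1. Confirm the family assignments. Make a profile for each protein with HHblits and UniRef30, then search PHROG. Require 80% probability or more and an E-value no greater than 1e-4.

2. Go through the full annotation for roles that should occur once but appear twice. You already have two small subunits. Favor gene 141, since it adjoins the large subunit.

3. Search pdb70 with all your profiles. This matters most, since searching only hypothetical proteins would skip gene 58 entirely. Consider hits with probability over 80% and an E-value under 1e-3. See whether deoxynucleoside kinases align across most of gene 58's product, because one small shared domain is not enough.

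4. Read the genes around 58. Thymidylate synthase already suggests nucleotide metabolism. Look also for deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. Distance from the terminase pair would not be sufficient by itself, as phage genomes are mosaic.

5. If the structures and neighbors agree, report "putative deoxynucleoside kinase". Add a note giving the original phrog_800 label, the release and your evidence. If they clash or tell you nothing, call the function uncertain.

6. Look for the same gene order in other Kuttervirus genomes, and confirm that gene 141 holds up as the small subunit. Finding the terminase label on relatives of gene 58 proves nothing, since they may have inherited it from the same source.

In the announcement, say that the kinase's activity, exact substrate and timing are inferred from computation. Check the current PHROG release too, as its label may differ.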